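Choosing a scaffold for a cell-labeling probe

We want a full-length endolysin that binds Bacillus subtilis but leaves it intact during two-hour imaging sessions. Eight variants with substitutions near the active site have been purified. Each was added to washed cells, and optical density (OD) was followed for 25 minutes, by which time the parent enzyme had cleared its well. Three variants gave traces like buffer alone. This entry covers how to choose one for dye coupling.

1. Record the three candidates again for at least three hours, and longer if any is still falling. Lysis is often sigmoidal, and a weakened enzyme can appear idle for over an hour before clearing the suspension quickly. A run timed to the parent could select a probe that bursts cells halfway through imaging.

2. Use equal protein concentrations, include the parent, and cover the imaging dose and buffer. Both dose and buffer can shift the delay.

3. Start near OD 0.6, read every minute, and shake briefly every five minutes to limit settling. Read faster at first if the parent's decline spans too few points.

4. Follow enzyme-free cells in each buffer throughout, since they also lose turbidity. For a cysteine-dependent enzyme, add parallel wells with 10 mM dithiothreitol. It may shorten the delay, although that would not prove the protein was oxidized.

5. Correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the upper and lower plateaus, t0 is the midpoint and τ is the width. List the lag, t0 − 2τ, separately from the maximal rate, (A1 − A2)/(4τ), because a late starter can still lyse rapidly. Do not trust fits to unfinished curves. For an immediate decline, mark the lag unresolved and measure the steepest slope.

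6. Look at the raw traces, because correction can create apparent differences in final OD.

7. Count viable cells against time-matched controls at about one and three hours. A delayed variant may eventually kill about as well as the parent.

8. Advance a candidate to binding tests only if both turbidity and counts track the controls. Record it as showing no lysis at the stated dose and duration. Three hours is a guideline from limited evidence on one enzyme, so retest before using longer imaging sessions.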